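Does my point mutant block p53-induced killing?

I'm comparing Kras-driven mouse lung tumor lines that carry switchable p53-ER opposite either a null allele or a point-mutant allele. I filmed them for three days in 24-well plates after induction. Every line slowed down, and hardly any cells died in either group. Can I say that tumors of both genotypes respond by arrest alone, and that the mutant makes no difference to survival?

Not yet. Plastic can hide p53-driven apoptosis in lines with either null or mutant backgrounds. If neither group can show killing in your plates, their similarity tells you little about survival in tumors.

Move the main comparison into 3D. Embed several independent lines per genotype in cold 3:2 Matrigel and medium, set at 37°C, cover with medium, and grow for two days. Apply 100 nM 4-hydroxytamoxifen or vehicle daily, treating monolayers in parallel. Include fusion-free cells in each format.

At 72 hours, label the undisturbed gels with calcein AM and ethidium homodimer and score dead / (live + dead) through a z-stack. Use sister wells for cleaved caspase-3 and EdU. When dead fraction and caspase both rise over the matching vehicle, and death extends beyond large colony centers, you have apoptosis, probably alongside arrest. Only then compare genotypes, presenting 2D and 3D separately.

The evidence for this format effect is narrow and reports conflict. Your paired cultures will show whether it applies to you, and tumor TUNEL would be a useful further check.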